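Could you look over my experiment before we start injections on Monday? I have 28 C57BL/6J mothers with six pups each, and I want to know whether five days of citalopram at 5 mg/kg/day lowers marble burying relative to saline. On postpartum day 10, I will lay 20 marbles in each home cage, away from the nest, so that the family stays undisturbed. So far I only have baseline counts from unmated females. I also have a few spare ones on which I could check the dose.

Take the litters out for testing. Otherwise, expect saline mothers to bury about one marble, which citalopram can hardly lower. A new cage alone will not help.

Keep the pups warm in another room, out of earshot. Give each mother 30 minutes alone on 5 cm of sawdust, then 20 minutes with the marbles. Evidence is limited, so first confirm that separation raises burying in your untreated mothers.

Skip the unmated females and their baselines. Your regimen can leave them unaffected while returning separated mothers to nearly the with-pups level.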